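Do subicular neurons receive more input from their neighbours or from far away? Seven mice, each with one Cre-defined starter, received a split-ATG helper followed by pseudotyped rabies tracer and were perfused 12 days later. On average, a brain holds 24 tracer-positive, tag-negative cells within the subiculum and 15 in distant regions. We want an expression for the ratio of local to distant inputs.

First measure B, the local count in several no-Cre mice injected identically and also perfused at 12 days.

Tracer reaches tag-negative cells either from the starter or directly, through Cre-independent TVA leak that split-ATG designs and pseudotyping do not eliminate. Direct entry can rival the starter's local contribution, but apparently leaves too little glycoprotein for onward spread.

Hence local count = traced inputs + background, while distant count = traced inputs, provided controls lack distant cells. Rearranging gives (24 − mean B)/15, rather than 24/15.

Finally, substitute the highest B, brain by brain. Claim local dominance only if those ratios still exceed one.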